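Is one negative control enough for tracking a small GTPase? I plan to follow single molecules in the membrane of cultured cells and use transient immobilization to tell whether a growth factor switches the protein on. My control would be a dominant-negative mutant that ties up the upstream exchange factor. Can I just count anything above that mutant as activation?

Test the mutant against wild-type and a constitutively active version before letting it set your threshold. Match their expression, serum-starve for 1 hour, and image about 20 cells per construct before stimulation and at a suitable time afterward. Then compare the fraction of time spent immobilized.

An inactive protein can stop a great deal. In SW48 cells given EGF, dominant-negative KRAS S17N is trapped more than either wild-type or oncogenic KRAS. It may be held by its often-trapped exchange factor SOS1, or its poor nucleotide binding may make it cluster or stick to other membrane components. A threshold set by such a control would hide real activation. Not every lab gets the same result, and your GTPase and cells could go either way, so you need your own comparison.

If your mutant is immobilized clearly more than starved, unstimulated wild-type, set the threshold with starved wild-type instead, either unstimulated or with the receptor inhibited, and verify activation with a pull-down for the GTP-bound form.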